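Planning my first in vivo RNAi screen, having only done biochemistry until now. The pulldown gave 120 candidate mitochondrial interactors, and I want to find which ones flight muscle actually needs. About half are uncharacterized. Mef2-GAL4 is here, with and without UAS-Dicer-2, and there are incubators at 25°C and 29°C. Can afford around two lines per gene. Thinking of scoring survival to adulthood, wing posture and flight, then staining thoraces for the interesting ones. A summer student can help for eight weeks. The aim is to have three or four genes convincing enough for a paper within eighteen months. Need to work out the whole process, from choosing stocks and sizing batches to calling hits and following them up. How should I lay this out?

I'd screen all 120 genes with Mef2-GAL4 at 25°C without Dicer-2, saving Dicer-2 and 29°C for retesting negatives, since both also increase artefacts. Order two non-overlapping hairpins per gene, favouring TRiP VALIUM20 lines, then VDRC. Some KK lines carry an extra insertion that causes wing phenotypes by itself.

Spend two months expanding stocks and piloting the assay with background-matched control hairpins and a positive such as Marf RNAi. Then run six weekly batches of forty lines, leaving the student's last fortnight to finish scoring. Use about eight driver virgins and four males per cross, with controls in every batch. Virgin collection will be your bottleneck, so start bottles early.

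Record lethal stage and wing posture, then flight test about thirty males blind at five to seven days old, at least a day after CO2. Set your threshold beforehand, for example 30% flightless with controls below 10%, and require two hairpins and a repeat cross. Order a third hairpin when they disagree. Mef2 acts in all muscle, so retest lethals with the flight muscle driver Act88F-GAL4.

By month eight, examine your best ten to fifteen with phalloidin and mito-GFP, favouring conserved genes with mitochondrial defects but intact fibres. Spend the remaining time on four, confirming knockdown, localisation, the interaction and respiration. Start germline nulls and RNAi-resistant rescue constructs early, as they take months and are your strongest evidence. Hairpins and even somatic CRISPR can agree on lethality or immobility through unrelated artefacts, so score trans-heterozygous nulls at the same temperature before claiming a requirement, relying on rescue if they die too early. If nulls are normal, repeat the knockdown in them. A persisting phenotype indicates an artefact, while protection suggests genetic compensation.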